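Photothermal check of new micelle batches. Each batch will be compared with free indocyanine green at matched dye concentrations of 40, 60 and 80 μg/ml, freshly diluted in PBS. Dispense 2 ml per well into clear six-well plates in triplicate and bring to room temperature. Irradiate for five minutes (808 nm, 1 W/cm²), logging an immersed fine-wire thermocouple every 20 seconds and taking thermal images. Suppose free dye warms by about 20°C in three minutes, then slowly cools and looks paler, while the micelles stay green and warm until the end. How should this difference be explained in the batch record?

Cooling under constant illumination, together with fading, indicates that the free dye is losing absorbance. Direct laser heating of the setup cannot account for this. A roughly 2 mm layer of PBS absorbs under 1% at 808 nm, giving at most a degree or two, and clear plastic and fine wire add little. That background is also shared by both samples and would not reverse at three minutes.

Free indocyanine green therefore photodegrades until heat loss exceeds heat production. The micelles protect the dye, probably by limiting its contact with water and reactive oxygen. Record the batch as showing greater photostability and more sustained heating than matched free dye over five minutes.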